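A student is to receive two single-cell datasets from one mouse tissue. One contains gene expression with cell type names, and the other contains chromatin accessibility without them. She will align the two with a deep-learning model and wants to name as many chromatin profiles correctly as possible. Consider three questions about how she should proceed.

What would most people try first, and does it work? They would add a linear classifier loss on the RNA labels. It helps scDML substantially, but most methods gain nothing clear.

What can it cost? GLUE labels fewer cells correctly, and about half of methods mislabel ATAC-only types with greater conviction.

What should she do? Unless she uses scDML, she should align without labels and let each ATAC cell's 30 nearest RNA neighbors vote. She should add supervision only if it outperforms this on held-out annotated ATAC cells, beyond differences between seeds and without overconfidence.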